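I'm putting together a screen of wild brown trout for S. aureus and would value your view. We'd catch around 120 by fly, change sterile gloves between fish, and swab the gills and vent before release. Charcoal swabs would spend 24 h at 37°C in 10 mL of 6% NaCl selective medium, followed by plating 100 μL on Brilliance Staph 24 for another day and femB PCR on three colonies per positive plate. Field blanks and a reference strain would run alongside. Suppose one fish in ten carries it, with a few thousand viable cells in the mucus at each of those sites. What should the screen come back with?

Let's follow the cells from fish to PCR. The swab leaves most mucus behind and misses anything within tissue, but our cells are in the mucus we're sampling. If we collect roughly 1–10% of a few thousand, we get tens to hundreds per site. Recovery would have to fall to around one in a thousand at both sites before we missed many carriers, which is unlikely.

Charcoal transport medium preserves this hardy organism well, and incubating the swab itself lets cells trapped in its fibres grow too.

In the broth, could fish flora crowd them out? Salt at 6% and 37°C suppress much of a cold freshwater community while suiting S. aureus. Even allowing for a lag, roughly 15–20 doublings take thirty cells to a million or more. Plating just 1% still transfers thousands. Other salt-tolerant organisms may grow, but the selective chromogenic agar lets us pick likely colonies, and femB PCR on three should weed out lookalikes.

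So we should get about 12 confirmed positive fish out of 120, with roughly 6–19 plausible from sampling alone, and most carriers positive at both sites. The blanks should be negative and the reference strain positive.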